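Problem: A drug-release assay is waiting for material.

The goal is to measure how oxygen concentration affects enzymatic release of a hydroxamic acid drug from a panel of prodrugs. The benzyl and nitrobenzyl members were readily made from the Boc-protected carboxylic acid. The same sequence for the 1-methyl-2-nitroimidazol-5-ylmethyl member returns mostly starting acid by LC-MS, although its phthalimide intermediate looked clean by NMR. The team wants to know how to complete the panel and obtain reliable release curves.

Likely cause: The hydroxylamine liberated from that phthalimide is unstable. Changing the coupling reagent does not address this. Because the speed and mechanism of its breakdown are unknown, cooling it or using it immediately may not help either.

Remedy: Abandon that intermediate. Build the hydroxamic acid, then alkylate its oxygen. Concern about N-alkylation should not deter you, provided the drug's other nucleophilic nitrogens stay protected. Treat the equivalents as starting values.

1. Stir the protected acid with carbonyldiimidazole (1.5 equivalents) in dry THF at room temperature for one hour. Introduce hydroxylamine hydrochloride (2 equivalents) and continue for 18 hours. A yield of 50–65% is typical.

2. Prepare the chloride from the nitroimidazolyl methanol. It is a potent alkylating agent, so use gloves and a fume hood.

3. Cool the hydroxamic acid in dry DMF to −5 °C and treat it with sodium hydride (1.0–1.1 equivalents) for 20 minutes. Add the chloride (1.0–1.1 equivalents), allow the mixture to reach room temperature, and stir for 18 hours. Anticipate 70–85%. Thermal runaway is a risk with this base and solvent, so run only small batches and apply no heat.

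4. Deprotect for about an hour at room temperature in dichloromethane containing trifluoroacetic acid and triisopropylsilane. Reversed-phase HPLC should return 50–60%, making about 20–30% over the sequence.

Checks: In step 3, a gain of 139 Da indicates one mask, while 278 Da indicates two and calls for less base and chloride. The N- and O-linked isomers weigh the same, so establish the oxygen-bound methylene by carbon NMR and confirm loss of the ferric chloride color. Before recording release curves, exclude free drug by HPLC, since it makes release appear less dependent on oxygen.

Limits: These yields reflect a single protected cinnamic substrate, and sodium hydride has not been shown to be the best base. Test a small portion before committing your stock. The other panel members need no change of route.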